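How can something pass inspection and still not work? A computer model of urea with automatically generated parameters can give respectable crystal dimensions and binding energy. Run at room temperature, however, the crystal collapses into disorder, probably because the model's electrical charges are too strong.

A drug kneaded with surfactant and cellulose in solvent, then dried, can have excellent solubility yet release slowly, probably because it is lodged inside the cellulose. The physics differs, but each inspection asks less than the real task does.

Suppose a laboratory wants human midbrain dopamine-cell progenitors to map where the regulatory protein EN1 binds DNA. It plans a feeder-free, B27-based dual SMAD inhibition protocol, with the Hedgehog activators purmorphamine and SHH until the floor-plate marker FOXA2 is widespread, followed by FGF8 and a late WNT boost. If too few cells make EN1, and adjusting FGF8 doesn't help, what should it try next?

One treatment in this plan ends when an undemanding test is passed. Like tidy crystal dimensions or high solubility, FOXA2 can be present in both successes and failures. The laboratory would credit the Hedgehog step with more than it had achieved, and search everywhere else for its missing EN1.

In these cells, early Hedgehog withdrawal belongs on the suspect list beside WNT and FGF8. Maintaining purmorphamine can sharply increase the proportion making EN1, although the proportions making FOXA2 and two other customary markers, LMX1A and OTX2, stay unchanged. The evidence is slender and the reason unknown.

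The next experiment should keep 2 µM purmorphamine from day 1 to day 16, beside the original schedule, with everything else matched, including harvest day. After at least three differentiations, the laboratory should choose by the fraction of cells making both EN1 and LMX1A, provided FOXA2 and OTX2 are retained.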